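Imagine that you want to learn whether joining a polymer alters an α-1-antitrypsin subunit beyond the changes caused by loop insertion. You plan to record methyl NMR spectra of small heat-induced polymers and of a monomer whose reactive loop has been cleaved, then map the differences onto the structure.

Question 1. Which enzyme should produce the monomer, and how is it used?

Use bovine chymotrypsin, because its P1–P1′ product is a near-perfect spectral match for these polymers. Combine enzyme and antitrypsin at 1:1.5 by moles, leave them overnight at 37 °C, add inhibitors and isolate the cleaved form by anion exchange. Measure both samples in identical buffer at 328 K.

Question 2. Glu-C escapes trapping and so wastes less protein. Why reject it?

It cleaves at P5–P4, and that position creates two clusters of shifts, reaching a few tenths of a ppm, around the base of sheet A. You could blame polymerisation for something caused by your preparation. The four residues absent from the inserted strand are the probable reason, although the displaced chain end may play a part.

Question 3. Would similar residue positions in crystal structures justify keeping Glu-C?

They would not, because the affected residues sit in much the same places even though their peaks differ. Give up some protein as covalent complex and use chymotrypsin.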